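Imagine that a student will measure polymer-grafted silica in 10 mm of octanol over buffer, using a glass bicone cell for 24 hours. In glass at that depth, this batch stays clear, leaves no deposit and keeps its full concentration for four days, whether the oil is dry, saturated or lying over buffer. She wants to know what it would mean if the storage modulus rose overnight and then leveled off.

Question 1. When is a rising modulus in this kind of experiment misleading?

It can mislead when dense particles leave the upper oil and accumulate at the boundary. Negatively charged, hydrophobized silica does settle from octanol over buffer, clouding the interface in roughly a day and giving a modulus that continues upward after two. Once a deposit is forming, the reading cannot simply be assigned to adsorbed particles.

Question 2. Does that concern apply to her sample?

It does not. Her batch remains fully suspended for four times the length of the run, with or without water present. That holds for her own vessel material and oil depth, and it covers concentration as well as appearance. There will be no sediment for the bicone to sense.

Question 3. How should she run and interpret the measurement?

She should presaturate the octanol and buffer with each other, record the full 24 hours at a small strain, and finish with an amplitude sweep. If the modulus rises and levels off, she should read that as an interfacial film forming and report the plateau as its stiffness.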